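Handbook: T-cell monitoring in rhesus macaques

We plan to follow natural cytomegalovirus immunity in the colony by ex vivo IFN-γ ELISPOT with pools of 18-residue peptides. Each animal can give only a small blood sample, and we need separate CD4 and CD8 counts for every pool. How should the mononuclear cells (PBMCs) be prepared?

1. Separate once with macaque-reactive anti-CD8 beads and plate both fractions. Two depletions cost twice the blood, and anti-CD4 selection loses CD4 spots in humans.
2. Give bound CD8 cells, beads attached, 3.3 µg/ml per peptide and unbound cells 0.33 µg/ml. Swapping doses weakens both human responses.
3. Before monitoring begins, compare bound cells with CD4-depleted PBMCs from equal starting numbers in three responders, one weak. Equivalence is established only for human herpes simplex virus 2 responses with M-450 Dynabeads.
4. Switch if counts agree within replicate scatter and background is low. Otherwise, use two depletions.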